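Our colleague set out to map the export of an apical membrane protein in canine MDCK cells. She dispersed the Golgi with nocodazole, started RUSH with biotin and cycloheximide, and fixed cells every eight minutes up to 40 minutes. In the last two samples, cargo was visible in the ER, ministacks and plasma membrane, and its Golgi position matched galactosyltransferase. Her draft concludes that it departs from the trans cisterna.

The ER still contains cargo in the final images. Cycloheximide has limited synthesis, but the stored protein is probably still feeding the cis cisterna. That pool, averaged with one in the trans-Golgi network (TGN), could put the fluorescence centre on galactosyltransferase even if little cargo were there. Surface delivery does not distinguish the two explanations.

She should repeat the chase for an hour or more, ending when the ER is dark and ministacks remain measurable, and see whether cargo moves on to the TGN marker. She should also perform immunogold electron microscopy at 32 or 40 minutes, tallying each cisterna and the TGN in more than 15 stacks. Two separated peaks would undermine her reading. Lastly, a soluble furin-site reporter should be mostly intact in lysate and entirely cleaved in medium if it crosses the TGN and is cut efficiently. That is supporting evidence only, as furin also works downstream.

Laboratories disagree on this question, and most evidence is from HeLa cells, so it needs checking in MDCK. For now, she can report cis-to-trans movement, with TGN passage likely but untested.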